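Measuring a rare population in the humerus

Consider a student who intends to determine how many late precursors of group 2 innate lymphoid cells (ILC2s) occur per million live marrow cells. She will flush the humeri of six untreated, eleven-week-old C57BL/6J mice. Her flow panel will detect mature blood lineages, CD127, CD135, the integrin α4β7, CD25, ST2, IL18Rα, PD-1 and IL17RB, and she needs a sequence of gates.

The essential step is to record α4β7 without using it to select cells. In the resting marrow of adult C57BL/6J mice, late ILC2 precursors express it weakly at the surface, and the traditional α4β7⁺ progenitor gate gives too low a frequency. How much too low remains uncertain.

A serviceable sequence begins with live, single, lineage-negative CD127⁺ CD135⁻ cells, narrows to ST2⁻ IL18Rα⁺ cells, and ends with the PD-1⁻ IL17RB⁺ quadrant. ST2 is preferred for excluding ILC2s because CD25 fails to flag about 5% of ST2⁺ ILC2s. Divide the final count by the live singlet count and multiply by one million.

Anyone wishing to restore the traditional gate should first measure its cost in a few animals. Controls lacking one antibody apiece define background. The neighbouring PD-1⁺ IL17RB⁻ uncommitted progenitors must be α4β7-bright, or the stain needs repair. Late precursors are then counted with the proposed gate on and off. The student may keep it if the totals nearly agree, and otherwise reports the frequency without it.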